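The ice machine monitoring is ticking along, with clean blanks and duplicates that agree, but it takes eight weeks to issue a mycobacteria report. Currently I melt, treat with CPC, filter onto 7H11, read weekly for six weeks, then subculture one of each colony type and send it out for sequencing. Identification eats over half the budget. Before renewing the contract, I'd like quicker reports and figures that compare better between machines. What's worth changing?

I'd change the identification step first. Picking one of each colony type shows what is present but gives unreliable counts, because lookalike colonies can be different organisms.

Count each type, then test about five random colonies of each, or all if fewer, by acid-fast stain and an in-house genus PCR on boiled colony material. Multiply each count by its confirmed fraction in that sample and add them up. This takes a day or two without subculture, and can be done as colonies appear. Issue a provisional report at two to three weeks and the final count at six, since slow growers still need that time.

Reserve species identification for new types, rising counts and machines serving vulnerable patients, and freeze the other isolates. Get a quote for MALDI-TOF with a mycobacterial library, which is usually cheaper, keeping hsp65 or rpoB sequencing for unresolved isolates.

For comparability, report confirmed CFU per litre of meltwater with the detection limit. Fix the sampling point, time since cleaning, CPC exposure and incubation temperature, usually 30°C. Filter both 10 and 100 mL to get a countable plate, and sample the feed water to separate machine problems from plumbing problems. Add a heterotrophic plate count, since with heavy background, other organisms surviving CPC can dominate antibiotic-free 7H11. If it is high and few colonies confirm, test more and flag that mycobacteria may be masked.

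Direct qPCR on meltwater is an option if you need next-day screening, though it also detects dead cells and cannot confirm your colonies. Run the old and new workflows together for two rounds before signing.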